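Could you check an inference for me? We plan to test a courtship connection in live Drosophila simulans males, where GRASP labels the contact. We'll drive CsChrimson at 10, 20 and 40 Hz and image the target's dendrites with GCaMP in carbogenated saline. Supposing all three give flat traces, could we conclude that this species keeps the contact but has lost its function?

You would be judging one input by the output of a cell that receives many. Such an output reflects the balance of excitation and inhibition, so a working input can leave no trace. Here the rest of the male's brain could hold the dendrites down at all three frequencies, and you would report an evolutionary loss that never occurred.

In D. melanogaster, inhibition can completely hide an anatomically supported connection. In simulans that is a suspicion, and the doses are only a starting point. Bathe silent brains for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, then image the dendrites again with the drugs present. Try 300 µM picrotoxin too. Because the blockers release spontaneous activity, treat driverless flies identically. A stimulus-locked response absent from those controls would support a functional pathway, while continued silence would leave the question open.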